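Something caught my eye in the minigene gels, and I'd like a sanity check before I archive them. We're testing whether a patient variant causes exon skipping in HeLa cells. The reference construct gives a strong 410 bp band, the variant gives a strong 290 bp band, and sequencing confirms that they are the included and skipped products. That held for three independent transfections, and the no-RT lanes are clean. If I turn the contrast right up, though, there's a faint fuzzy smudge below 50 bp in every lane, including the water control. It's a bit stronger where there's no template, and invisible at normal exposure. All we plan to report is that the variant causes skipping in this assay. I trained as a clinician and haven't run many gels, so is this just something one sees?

Yes, this is something one sees all the time. A faint smudge below 50 bp is almost certainly primer dimer or leftover primer. Dimers form when primers anneal to each other, and they tend to be stronger without template because there is no real product competing for reagents. Contamination with your constructs or their products would instead give bands of the expected sizes in the water lane.

With sequenced products, three independent transfections and clean no-RT lanes, your conclusion that the variant causes skipping in this assay is well supported. There is nothing to repeat. Archive the original, uncropped images and use the normal exposure for your figure.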